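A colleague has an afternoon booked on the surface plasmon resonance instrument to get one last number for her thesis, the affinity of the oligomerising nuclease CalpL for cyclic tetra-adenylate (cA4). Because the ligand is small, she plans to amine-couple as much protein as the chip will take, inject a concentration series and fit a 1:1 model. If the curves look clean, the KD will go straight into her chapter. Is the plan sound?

The heavy loading needs to change, because it makes cA4 binding to CalpL appear around 50 times weaker than it is. Closely packed molecules join into a working nuclease and cut the bound ring, and the software mistakes loss of the fragments for dissociation. Tidy curves do not show that the ligand survived.

She should give up some signal and prepare six surfaces, using twofold dilutions of protein from 1000 down to 31.25 nM in pH 5 acetate. She also needs 2′F-cA4, a non-cleavable version of the ligand, checked by HPLC for resistance to the enzyme.

On every surface, she should run each compound in single-cycle mode, using eight concentrations in threefold steps that end at 189 nM. After double-referencing and fitting 1:1, she can graph KD against the amount immobilised. The fluorinated compound gives a level line, and natural cA4 comes down to that line as the protein thins out.

She should extend the booking, dilute until the cA4 value levels off, and put that value in the thesis together with the one for 2′F-cA4.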